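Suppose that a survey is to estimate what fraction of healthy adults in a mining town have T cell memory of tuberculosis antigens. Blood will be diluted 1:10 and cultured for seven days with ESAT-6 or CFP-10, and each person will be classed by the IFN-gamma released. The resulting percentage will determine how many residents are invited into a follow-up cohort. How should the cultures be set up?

Stimulate with recombinant protein at 5 µg/mL. In week-long diluted blood, ESAT-6 and CFP-10 peptide pools yield little or no IFN-gamma in most exposed adults, even though they work in overnight ELISpot. Protein gives two to three times as many responders, so the choice can transform the survey's estimate. Results vary between laboratories, so first test both formats on known responders and unexposed donors. Because the extra signal may not all be antigen-specific, include an irrelevant protein with similar endotoxin. Once those controls are clean, count responders to protein, using a threshold set from unexposed donors.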